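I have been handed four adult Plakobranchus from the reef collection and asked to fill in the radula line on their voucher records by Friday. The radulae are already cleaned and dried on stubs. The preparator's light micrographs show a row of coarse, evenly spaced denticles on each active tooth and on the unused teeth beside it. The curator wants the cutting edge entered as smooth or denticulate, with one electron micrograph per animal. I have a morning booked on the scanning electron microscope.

How many teeth do I need to look at? A few can mislead when the edge looks smooth or bears very fine denticles, as in Elysia. Light microscopy can miss such denticles, and one radula can hold both states, with denticles on an old descending tooth and none on the active one. For that material I would image every accessible, fully formed tooth in both limbs and score each by position.

These are Plakobranchus, though, and the denticles are coarse, regular and already visible by light. The danger in narrow sampling is a false score of smooth, and nothing here is close to being called smooth. The active tooth and its neighbours will do for these records.

My plan for the morning is the usual one.

1. I will check each stub against its voucher number and make sure the radula lies on its side with the cutting edges showing.
2. I will take an overview and locate the active tooth, so that the close-ups can be placed later.
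3. I will photograph the whole edge of that tooth and of two or three fully formed unused neighbours, tilting the stage for a clear profile.
4. If an edge is dirty, hidden or broken, I will mark it unscorable and use the next tooth.
5. Once the images confirm what the preparator photographed, I will enter "denticulate, with coarse, regular denticles" and list the teeth examined.
6. I will attach the clearest image from each animal, with a scale bar and the tooth position.

That gives the curator a score backed by a visible structure for each specimen. I see no reason to book more time to work along both limbs.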